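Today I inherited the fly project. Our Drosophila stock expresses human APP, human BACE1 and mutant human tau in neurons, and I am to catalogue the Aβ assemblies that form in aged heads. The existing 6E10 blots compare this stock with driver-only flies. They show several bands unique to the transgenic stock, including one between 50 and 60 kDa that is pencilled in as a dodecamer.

What does the driver-only lane actually tell me? It removes all three human proteins together, so it cannot assign a band to APP. That matters at this size, because brain from mice with mutant human tau and no human APP can give a 6E10 band at roughly 55 kDa. Tau binding is only the suspected explanation, and I don't know whether it happens in flies, so I have to look.

I need flies expressing the same tau without APP, with the same driver, age and extraction. I'll run their heads beside the full stock, APP/BACE1 flies, driver-only flies and synthetic Aβ. One duplicate blot gets secondary alone. Another gets a total human tau antibody, since a clean control means little if it contains less tau than my samples.

Anything in the tau-only lane cannot be human Aβ. If that band needs 6E10 and lines up with tau, its counterpart stays out of my catalogue, with no subtraction across stocks. I'll then see whether tau immunodepletion removes it while mock depletion leaves it.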